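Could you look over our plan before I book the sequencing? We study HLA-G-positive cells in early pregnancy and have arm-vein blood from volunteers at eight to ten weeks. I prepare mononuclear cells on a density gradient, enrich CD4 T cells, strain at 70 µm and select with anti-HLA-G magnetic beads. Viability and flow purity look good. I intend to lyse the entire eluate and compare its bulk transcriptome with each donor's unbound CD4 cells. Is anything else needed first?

You can lyse the eluate as planned. HLA-G selection needs an extra step when it starts from digested placental villi, because digestion creates large, multinucleated syncytiotrophoblast fragments that are captured alongside extravillous trophoblasts. Those have to be spotted under a microscope and separated by size. You are starting with T cells from venous blood, and no villi are being digested, so that source of contamination is absent.

Keep the time from blood draw to selection consistent, and handle both fractions side by side in the cold. Count them and reserve a little of each for CD3, CD4, HLA-G and viability staining. Include CD14, since monocytes can also carry HLA-G. Pellet the remainder at 300 × g for 5 minutes, wash once in PBS and lyse.

The bound fraction will probably be small, so use the same low-input kit and similar RNA amounts for both fractions. Keep each donor's pair in one library batch, and include donor as a term when you test for differential expression.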